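Picture a dark clump in a well of bacteria that viruses have been bursting. These bacteria are mutants, unable to make biofilm matrix, and are possibly just pushed together by released polymers. The computer sees a dark patch and records biofilm.

Now picture a pollen grain with a little stained balloon beside it, probably its own cytoplasm. The computer records two living grains, and viability climbs. In each case, something has been counted because it looks right, with nobody asking what it is.

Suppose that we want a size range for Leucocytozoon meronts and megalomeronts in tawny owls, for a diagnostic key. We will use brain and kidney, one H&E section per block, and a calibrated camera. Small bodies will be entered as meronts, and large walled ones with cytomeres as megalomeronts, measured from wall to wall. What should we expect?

We are trusting a boundary to mark one individual, and a boundary may enclose a crowd. Our version of the bacterial clump is a mass of ordinary meronts inside a blood vessel. Each is usually under 50 µm, but together they can span 300. Like the pollen blob, that mass gets filed under the wrong heading. If any are present, expect too many megalomeronts, too few meronts, and vessel diameters in our key.

We can't filter by size, as those assays can, because the sizes overlap. So we test the supposed capsule. Stain an adjoining section for smooth muscle actin. Look for a lining of host cells, red cells in the lumen, and side branches. When several agree with the stain, enter the diameter as a cluster measurement. Enter a megalomeront only when it fills one host cell with a greatly enlarged nucleus.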